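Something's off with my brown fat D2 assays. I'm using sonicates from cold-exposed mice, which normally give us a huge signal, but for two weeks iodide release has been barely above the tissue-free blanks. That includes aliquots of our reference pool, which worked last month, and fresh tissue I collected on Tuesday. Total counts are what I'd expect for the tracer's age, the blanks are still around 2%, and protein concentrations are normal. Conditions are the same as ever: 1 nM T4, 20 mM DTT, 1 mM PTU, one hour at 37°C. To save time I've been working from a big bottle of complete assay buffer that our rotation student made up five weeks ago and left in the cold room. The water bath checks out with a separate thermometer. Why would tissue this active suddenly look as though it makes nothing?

My best bet is that the DTT in that five-week-old buffer has oxidized. D2 needs reduced thiol as its cofactor, and dilute DTT goes off even in the cold. That would explain why the reference pool and fresh tissue failed together while the blanks stayed normal.

Make new buffer, adding DTT from powder on the day, and run the reference pool with matching blanks in three conditions:

1. Use the old buffer unchanged to confirm the failure.
2. Use the old buffer plus 20 mM fresh DTT. Recovery here pins it on the DTT.
3. Use entirely fresh buffer. If only this works, the old bottle has another problem, such as wrong pH or contamination.

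For a quicker hint, test diluted old and new buffer with Ellman's reagent. Reduced DTT turns it yellow immediately.

If all three fail, remake the unlabeled T4, since an overly concentrated stock would compete with the tracer and suppress fractional release. After that, try another DTT lot and freshly purified tracer, and check that your separation recovers a radioiodide spike.

From now on, store the buffer without DTT and keep single-use 1 M aliquots at −20°C. If Tuesday's tissue was sonicated in the old buffer, it may not recover fully, so use spare frozen tissue for any numbers you need.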